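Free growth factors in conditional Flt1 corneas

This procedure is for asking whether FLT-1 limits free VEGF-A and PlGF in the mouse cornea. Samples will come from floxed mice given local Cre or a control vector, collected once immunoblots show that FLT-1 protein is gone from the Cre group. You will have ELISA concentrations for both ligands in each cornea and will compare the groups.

Compare the groups directly. Extra work is needed when an antibody is relied on to empty the receptor, since anti-FLT-1 lowers VEGF-A signal but not PlGF-2 signal on preloaded mouse FLT-1-Fc plates. Here the gene is deleted and the protein is confirmed absent. No FLT-1 remains to hold either ligand, so a displacement test would add nothing.

1. File the immunoblot with the sample records. Receptor made before deletion can persist, so the protein result is what supports this comparison.
2. Harvest both groups at the same interval and extract them identically under non-denaturing conditions. Harsh handling could break complexes in the controls and shrink a real difference.
3. Confirm that each ELISA reports free ligand. Adding 100 ng/ml FLT-1 should take the standards down to background. A kit that also sees bound ligand could miss a shift from bound to free.
4. Run samples in duplicate, within the linear range, with both groups on every plate. This keeps plate variation from looking like an effect of deletion.
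5. Normalize every sample in the same way, for example to total protein, so that differences in tissue recovery do not drive the result.
6. Estimate the group difference and its confidence interval for each ligand. Count animals as the replicates, because wells from one extract are not independent.
7. Read each ligand separately. A rise supports sequestration by FLT-1. A measurable, unchanged level suggests a small pool or rapid clearance. Deletion is known to raise free VEGF-A in mouse eyes, whereas the PlGF outcome is not established, so do not use PlGF as a positive control.

Repeat any ligand that falls below detection with a more sensitive assay. For everything within range, report the difference between Cre and control as the effect of losing FLT-1 on the free level.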